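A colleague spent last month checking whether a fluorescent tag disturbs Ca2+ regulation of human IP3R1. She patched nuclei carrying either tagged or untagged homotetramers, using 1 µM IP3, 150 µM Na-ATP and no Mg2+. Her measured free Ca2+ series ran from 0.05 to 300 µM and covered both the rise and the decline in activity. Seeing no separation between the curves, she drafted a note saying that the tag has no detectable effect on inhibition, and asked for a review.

Her reading is sound. Matching curves deserve suspicion when they were collected in saturating free ATP, such as a Mg-free 5 mM solution, because an altered receptor can then shut down normally despite a real defect. In that case the comparison has to be repeated near the EC50 for ATP, since varying IP3 will not expose the difference.

She used 150 µM ATP, which is already about the EC50 of the type 1 receptor. Saturation therefore cannot explain the agreement. Her Ca2+ series also captured the falling limb, which lies further to the right at this ATP level, so she looked where weakened inhibition would appear.

The remaining work is ordinary reporting. She should fit activation and inhibition separately, give the half-maximal Ca2+ concentrations with confidence intervals, and state the pipette composition. The intervals will tell readers how large a change could have escaped detection.

No new solutions or extra recording series are needed for this claim. The note can stand, and she can proceed with the tagged construct.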